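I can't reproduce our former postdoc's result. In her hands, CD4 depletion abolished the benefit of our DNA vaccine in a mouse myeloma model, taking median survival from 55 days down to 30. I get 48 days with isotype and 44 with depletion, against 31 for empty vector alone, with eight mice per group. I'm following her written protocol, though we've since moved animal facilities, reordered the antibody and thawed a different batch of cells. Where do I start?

Start by checking that the CD4 cells are actually gone. Your vaccine still works (48 versus 31 days), so the reordered antibody is my first suspect.

1. Depletion may be incomplete. Compare the clone and concentration with her records, then dose three mice alongside isotype controls. A usual GK1.5 regimen is 200 µg intraperitoneally twice in the first week, then weekly. Check blood and spleen with CD3, CD8 and the noncompeting CD4 clone RM4-4, since masking can mimic depletion. If loss is below 95%, adjust the dose or replace the lot.
2. Her timing may have differed from the written protocol. CD4 help often matters most at priming, so check her notebook or ask her, and start depletion about three days before the first vaccination.
3. The cells may have changed. Test for mycoplasma, compare antigen and MHC expression, and thaw one of her vials if possible. Stain both batches with your depleting clone too, since some myeloma cells may express CD4, letting the antibody slow the tumor and mask lost protection. If yours are positive, use a negative stock or knock out CD4, and confirm that growth and vaccine protection are preserved.
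4. The new facility may have altered the microbiota and the dependence on CD4 help. Pursue this last, but confirm the mouse vendor and substrain now.

Then repeat with CD4-negative cells (ideally hers), verified depletion and ten to twelve mice per group, since survival medians from eight are noisy. Add a depleted empty-vector group, because losing Tregs can itself prolong survival. If protection persists, test CD8 depletion, as the CD4 requirement may not hold under your conditions.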